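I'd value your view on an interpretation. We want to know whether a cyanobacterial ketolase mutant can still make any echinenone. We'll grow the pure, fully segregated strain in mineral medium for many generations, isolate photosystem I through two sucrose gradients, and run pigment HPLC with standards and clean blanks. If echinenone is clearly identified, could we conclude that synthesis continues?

You would be drawing a conclusion from a purified fraction, where things stuck to a particle are tallied with things inside it. That misleads when the claim concerns location. Loose carotenoid can follow photosystem I through two gradients, and so be mistaken for a mutation's effect on the integral pigments.

Some of your echinenone may well be loose. Your question, however, is whether the cells make it, and mineral medium supplies none. A molecule on the complex's surface proves synthesis just as well as one buried within.

So yes, you could. Use the preparation as planned, match retention time and absorption spectrum to the standard, and report that the mutant still produces echinenone.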